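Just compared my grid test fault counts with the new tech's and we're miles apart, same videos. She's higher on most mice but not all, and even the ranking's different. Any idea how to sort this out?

Most likely you're using different definitions of a fault. If she counts something you don't, such as a brief slip or a paw reaching into the air, she'll be higher mainly on the mice that do it a lot, which changes the ranking too.

First spend five minutes checking that your IDs line up and that you both scored the same paws and time window. Then take three or four videos with the biggest disagreements, including one where she's lower, timestamp every fault independently, and watch them together. The mismatches should show which problem you have:

- If you both saw an event but judged it differently, write a rule covering what separates a slip from a deliberate step. On an inverted grid, tally hanging by the forepaws separately from faults, since in mice without marked weakness it can reflect better coordination.
- If one of you counted a flurry as several faults, require a secure grip before a new fault can begin.
- If one of you missed events, use the same slow playback, around quarter speed, and agree how to handle hidden paws.

Save example clips with the rules, then each score about ten fresh videos blind. Aim for an absolute agreement intraclass correlation above about 0.8 before rescoring the full set. Don't average or rescale the existing counts.

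If you still can't agree, have one blinded person score everything using only unmistakable faults. It's also worth rescoring a few of your own, in case your criteria have drifted.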